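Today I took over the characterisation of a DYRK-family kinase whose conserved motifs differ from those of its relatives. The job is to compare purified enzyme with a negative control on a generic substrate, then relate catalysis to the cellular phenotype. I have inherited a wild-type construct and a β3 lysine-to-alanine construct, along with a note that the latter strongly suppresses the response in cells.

I can't read that suppression as inactivity. With such unusual motifs, the lysine mutant might remain half active, while much less active mutants might leave cells unaffected. Precedent is thin, so I'll let an assay decide.

I'll also mutate the catalytic aspartate, the activation-loop tyrosine and any atypical loop residues. All proteins will run together at equal amounts, under linear conditions, beside a mock purification. After subtracting the mock from every signal, I'll express each as a percentage of wild type. My control will be a well-behaved mutant that comes out near zero.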